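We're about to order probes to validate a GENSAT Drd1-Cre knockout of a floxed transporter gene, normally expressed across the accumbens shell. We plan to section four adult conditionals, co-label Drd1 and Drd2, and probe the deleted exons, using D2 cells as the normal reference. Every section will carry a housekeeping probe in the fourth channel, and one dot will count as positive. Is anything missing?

Most people would worry that degraded RNA could mimic deletion, but your housekeeping probe covers that. My concern is that a single marker is being trusted to say which cells are untouched. Cell types often share markers that were thought exclusive, and one type then gets credited with what happens in both. The nerve marker PGP9.5, for instance, comes mostly from muscle in mouse heart, so blots of it say little about nerves.

If your driver affects D2 cells, your baseline sinks along with your target. A broad knockout could then look like a poor one.

GENSAT Drd1-Cre can in fact eliminate a floxed gene's mRNA from most shell D2 neurons. Why is unproven, and your allele may differ, so measure it. Put Cre-negative littermates in the same run as your normal reference. Add germline nulls if you can, since one-dot scoring can leave roughly a fifth of null cells positive even with a probe aimed at the deletion. Choose thresholds from those two groups, score blind, and compute (conditional − null)/(Cre-negative − null) for both types. Call D2 cells spared only if they retain close to 100%.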